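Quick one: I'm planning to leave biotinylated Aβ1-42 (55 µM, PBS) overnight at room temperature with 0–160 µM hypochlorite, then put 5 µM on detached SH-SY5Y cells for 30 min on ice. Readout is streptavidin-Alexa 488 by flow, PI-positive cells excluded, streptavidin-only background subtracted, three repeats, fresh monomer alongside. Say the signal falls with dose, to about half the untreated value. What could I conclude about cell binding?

The signal depends on both the amount of bound peptide and the detectability of its tag. The top dose supplies about three hypochlorite molecules per peptide. Met35 should consume roughly one, but biotin is also a thioether, so some biotin sulfoxide is likely. The question is whether that would halve the staining. Streptavidin binds biotin with a dissociation constant near 10⁻¹⁴ M and is typically used at tens of nanomolar, so affinity would have to fall by many orders of magnitude. Sulfur oxidation leaves the ureido ring, which makes the key hydrogen bonds, intact, and even sulfur-free desthiobiotin binds well. Oxidised tags should therefore still stain.

Altered aggregation could also hide tags. However, the untreated peptide will aggregate overnight too, and the usual N-terminal biotin sits on a flexible, generally exposed segment. Masking may affect the size of the drop, but is a less likely explanation for all of it. Carried-over oxidant is negligible, since the peptide should consume it overnight, before an elevenfold dilution.

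The reasonable conclusion is that hypochlorite pretreatment dose-dependently reduces Aβ1-42 binding to the surface of intact SH-SY5Y cells, with the signal roughly halved. Incubation on ice largely excludes uptake differences. The result describes the treated preparation as a whole, so it does not distinguish lower affinity from a shift towards assemblies that bind less, nor identify a receptor. The untreated overnight sample is the proper reference, with fresh monomer showing the effect of incubation alone.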